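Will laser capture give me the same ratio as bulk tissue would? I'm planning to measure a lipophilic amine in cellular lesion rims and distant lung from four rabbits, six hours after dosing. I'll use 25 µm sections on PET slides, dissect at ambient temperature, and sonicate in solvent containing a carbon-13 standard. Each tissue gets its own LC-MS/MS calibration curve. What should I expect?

Best answer. Your analyte and your standard have different histories. One has been lodged in a specimen throughout preparation, while the other arrives freshly dissolved. In any assay like that, recovering the standard tells you little about recovering the analyte, and the shortfall can depend on the specimen.

Your rims and lung could therefore each read low by a different amount. For this kind of drug, be prepared to miss over half in lung and around nine tenths in lesions, relative to bulk tissue. Decay during handling or incomplete release is probably responsible, but that isn't settled. Rims would look drug-poor even if they held somewhat more than lung. Don't use those numbers as corrections, since they describe just one compound.

Separate curves and a carbon-13 standard won't flag this unequal under-measurement. You need actual homogenates from those same four rabbits. Cut out some whole cellular lesions, remove the adhering lung, and homogenize them, doing likewise with distant lung. For each tissue, take the geometric mean of the four capture-to-homogenate ratios, and divide your captured values by it. When you report the corrected comparison, carry through both confidence intervals, and say that whole lesions stood in for rims.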